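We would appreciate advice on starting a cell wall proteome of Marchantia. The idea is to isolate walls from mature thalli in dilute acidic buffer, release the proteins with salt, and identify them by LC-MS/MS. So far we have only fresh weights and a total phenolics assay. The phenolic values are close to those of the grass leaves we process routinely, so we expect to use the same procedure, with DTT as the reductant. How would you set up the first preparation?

Total phenolic content does not predict whether a wall extract will brown. Marchantia can match a trouble-free grass in that assay and still give an almost black preparation, probably because its walls retain phenolics and it is rich in polyphenol oxidases and peroxidases. Once oxidized, phenolics can bind proteins and hamper identification. DTT by itself will not stop this, and gel filtration will not undo it.

Your key change is to supply tris(2-carboxyethyl)phosphine (TCEP), a reductant that works at low pH, before any cells break. Make 5 mM sodium acetate with 0.4 M sucrose and about 1% polyvinylpolypyrrolidone. At the last moment, add 10 mM TCEP, 20 mM DTT and protease inhibitors, and correct the pH to 4.6. Homogenize cold, then continue through your sucrose washes and salt extractions.

Budget 35–40 g of mature thalli per preparation, and try the oldest first. A light brown extract with distinct SDS-PAGE bands is a good outcome. Treat the dose as a working recipe, because neither the optimum nor the mechanism has been established.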